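A hasty reader would assume that eluting radioactive fluoride with a neutral salt keeps a labelling reaction free of base. Yet amino acid esters can still lose their handedness on heating, probably because the salt flushes basic ions from the trapping cartridge.

Similarly, extra iron is meant only to keep an oxygenase working. When the enzyme makes a ring containing an oxygen–oxygen bond, an isomer can appear instead, probably because free iron breaks that bond. In both cases, preparation alters the molecule being sought.

**Exercise**

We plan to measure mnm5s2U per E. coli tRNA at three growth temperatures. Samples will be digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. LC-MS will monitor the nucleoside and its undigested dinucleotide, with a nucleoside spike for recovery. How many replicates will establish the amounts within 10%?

**Solution**

An unusual molecule again meets conditions trusted to do one job, and anything diverted goes uncounted. Digestion corresponds to the heating or the iron, and mnm5s2U to the vulnerable compound. Replicates could agree closely on an underestimate.

Here the mass changes: some mnm5s2U can emerge as an unidentified product 154 Da heavier, apparently during dinucleotide cleavage. Neither a vanishing dinucleotide nor good spike recovery excludes this.

Before choosing a replicate number, run a pilot extracting m/z 304.096, 610.121 and about 458.1 in positive mode. Divide each area by its own response factor and sum them. If the extra forms are substantial and cannot be calibrated, validate another digestion or report lower bounds.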